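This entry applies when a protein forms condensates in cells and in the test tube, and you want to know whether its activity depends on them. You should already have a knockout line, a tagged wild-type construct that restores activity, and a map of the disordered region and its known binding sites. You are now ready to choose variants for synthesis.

1. Tally each aromatic type in the disordered region, excluding binding sites. Types can have different jobs, so removing all of them can falsely implicate condensation.
2. Convert the most abundant type to serine, adding others only if condensation persists. In TDP43, phenylalanine substitution suffices and largely preserves splicing. Establish this afresh for your protein.
3. Mutate rarer types separately to expose other roles. TDP43 still condenses without its two flanking tryptophans but splices poorly, despite an intact helix.
4. Compare rescue at equal expression. One active, noncondensing mutant outweighs broader mutants that fail.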